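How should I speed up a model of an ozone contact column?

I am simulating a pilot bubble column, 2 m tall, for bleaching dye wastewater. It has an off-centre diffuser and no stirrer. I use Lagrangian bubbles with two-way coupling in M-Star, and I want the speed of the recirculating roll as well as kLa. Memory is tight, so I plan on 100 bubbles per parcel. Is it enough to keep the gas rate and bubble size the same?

No, you also have to preserve the force on the water, since that alone drives your roll. Find the third-law coupling exponent, n. The solver multiplies a single bubble's force by N^n for a parcel of N, and M-Star has shipped with n = 0.5. At that value, your hundred bubbles deliver the push of ten. Parcels of 50 are enough to lose about half the velocity, and yours would probably lose more. You would get little warning from kLa, because sluggish circulation keeps gas in the liquid longer and sustains the interfacial area.

Set n = 1 first. In a pilot column this should recover the flow you would get by following each bubble. Then pick the smallest parcel that fits in memory, as large ones tend to bias kLa low under full coupling. Run N = 1 once, on a smaller column if necessary, and compare time-averaged velocity, holdup and kLa with a matching parcel run.

If you later model a full-size contactor, n = 1 may become unstable. Look for an erratic free surface or local gas fractions above one.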